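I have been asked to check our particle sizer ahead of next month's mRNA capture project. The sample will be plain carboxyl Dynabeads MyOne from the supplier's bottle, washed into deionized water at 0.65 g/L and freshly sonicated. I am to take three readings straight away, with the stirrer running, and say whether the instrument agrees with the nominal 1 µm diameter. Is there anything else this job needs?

MyOne beads in water make me pause, so I should recall when that combination goes wrong. Beads that have been coupled to oligo(dT) and loaded with RNA gather into clumps several micrometres wide within minutes in deionized water, even with strong stirring. If I had those, I would sonicate them and measure in high-salt lysis/binding buffer with SDS, where they stay single.

My sample, though, is the plain carboxyl product. It has been through no coupling and carries no RNA. Freshly dispersed at 0.65 g/L, these beads stay apart in water, so water is a valid single-bead reference here. I have no reason to make up buffer or compare liquids. My report will concern the instrument, and next month's loaded beads will get their own measurement.

I will record a water background, add the freshly sonicated suspension and take the three readings with stirring. Then I will compare the diameter with 1 µm in the ordinary way. I am going ahead in water as planned.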